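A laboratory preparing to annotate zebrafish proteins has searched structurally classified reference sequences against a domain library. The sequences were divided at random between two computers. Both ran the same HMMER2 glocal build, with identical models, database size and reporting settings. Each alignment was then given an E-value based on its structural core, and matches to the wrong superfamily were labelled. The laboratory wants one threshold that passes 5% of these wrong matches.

Suppose computer i reports Nᵢ negatives, of which nᵢ(t) have fold-critical E ≤ t. Then nᵢ(t)/Nᵢ estimates its passing rate.

Had one computer run HMMER3 local, its negatives would tend toward smaller values, and pooling would conceal two different rates requiring separate cutoffs. Here, one procedure processed random portions of one collection, so both fractions estimate the same curve.

Ordinary pooling follows: FPR(t) = [n₁(t) + n₂(t)]/(N₁ + N₂). Choose the largest t with FPR(t) ≤ 0.05, check it on held-out superfamilies, and use it on both computers.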